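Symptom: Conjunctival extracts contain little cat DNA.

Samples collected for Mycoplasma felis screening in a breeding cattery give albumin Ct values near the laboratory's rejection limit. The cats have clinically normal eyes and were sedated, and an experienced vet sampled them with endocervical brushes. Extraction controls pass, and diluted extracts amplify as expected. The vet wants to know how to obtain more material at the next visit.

Switch to a small flocked swab. Despite its softness, it can recover about five times as much DNA from healthy feline conjunctiva. Scraping harder mainly addresses detachment, while yield also depends on contact, retention and release into the extraction buffer.

Evidence across products is limited, so verify the change in uninfected cats with quiet eyes. Randomise one eye to each device, extract identically and average the within-cat differences in albumin Ct, brush minus swab. At perfect efficiency, 2 raised to that average is your fold gain. More host DNA does not itself prove better pathogen detection.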